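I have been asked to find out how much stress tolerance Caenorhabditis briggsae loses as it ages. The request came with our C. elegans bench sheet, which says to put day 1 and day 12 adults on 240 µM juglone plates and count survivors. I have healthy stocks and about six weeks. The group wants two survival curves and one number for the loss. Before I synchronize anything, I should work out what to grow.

A loss has to be measured from the peak, and I don't know where that is. In C. elegans, juglone resistance can rise until day 3 and then fall, with day 12 still beating day 1. The bench sheet could therefore show a gain and miss the decline entirely. That reversal comes from one laboratory's worms on FUdR, and labs disagree about early trends, so for C. briggsae it is only a possibility.

1. I'll pilot dose and staging. My tentative juglone ranking is day 3, day 12, then day 1. For 37°C plates, I expect early adults to beat old ones.
2. I'll sample days 1, 3, 5, 8 and 12, logging hours since the final molt, because even one day can matter.
3. I'll stagger cohorts so all ages meet one fresh plate batch together, and score hourly, with at least three biological replicates of twenty worms per age.
4. Alongside, I'll run 2–4 mM paraquat, scored daily, and heat, which needs no uptake.
5. I'll use 25 µM FUdR from adulthood so internal hatching doesn't selectively kill reproductive animals. FUdR can itself improve heat survival, so I'll repeat the early heat and juglone comparisons without it.
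6. I'll calculate each assay's loss from its observed peak, and call a reversal assay-specific if only juglone shows it.

If day 1 does badly, I'll be tempted to blame faster feeding, but juglone uptake is untested. Defenses may really strengthen. In liquid, C. elegans resistance can climb until about day 6 at 42°C and day 10 in severe peroxide, and the peroxide rise persists when feeding is impaired. Pumping counts and dye permeability would help me assess exposure, though I'll rerun any odd ranking before explaining it.

So I need five cohorts per replicate, and the oldest starts first.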